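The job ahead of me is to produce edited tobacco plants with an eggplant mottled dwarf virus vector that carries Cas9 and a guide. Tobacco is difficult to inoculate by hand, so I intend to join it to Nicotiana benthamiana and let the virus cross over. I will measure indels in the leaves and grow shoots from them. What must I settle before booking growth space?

First I must decide which plant supplies the roots. Tobacco on top sounds sensible, and the grafts would survive either way, but I would risk giving up about two thirds of the leaf editing. That difference is established for a phytoene desaturase guide introduced after healing. For other guides it is still open, so I'll begin with tobacco below and confirm good editing by amplicon sequencing before culturing.

Working in insect-proof space, I'll wedge an N. benthamiana scion into each tobacco stock, allow seven days to heal, and rub infected sap onto two scion leaves. Young, symptomatic tobacco leaves should be ready about four weeks later.

Next comes the scale. Dividing the plants I want by the leaf frequency would leave me short, since edited regenerants turn up at around half that frequency. My minimum is therefore 2 × plants wanted ÷ leaf indel fraction, with 3 replacing 2 for full knockouts.

I'll book room for that many shoots and revise the figure once 20–30 are genotyped.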